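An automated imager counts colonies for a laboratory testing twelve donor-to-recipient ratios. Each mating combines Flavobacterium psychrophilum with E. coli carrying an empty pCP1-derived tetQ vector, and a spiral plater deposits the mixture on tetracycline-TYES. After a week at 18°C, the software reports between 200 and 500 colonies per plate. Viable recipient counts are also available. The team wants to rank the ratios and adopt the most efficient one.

A colony count measures transfer only when cells without the plasmid fail to form colonies. On tetracycline-TYES, F. psychrophilum can form hundreds by the sixth or seventh day without receiving anything.

**1. Can the imager's totals rank the ratios?**

They cannot, because background could account for every plate. The instrument may count perfectly, yet it cannot see which colonies hold the vector. Stronger donor counterselection would not help, since the unwanted colonies are recipients. These totals do not prove that the matings failed, either.

**2. How should the run be redesigned?**

The most useful change is the marker. Substitute aac(6′)-aph(2″) for the tetQ coding sequence, leave the expression signals intact, and plate on TYES with 10 µg/mL gentamicin. For each ratio, include a mating with the plasmid-free donor strain, using equal cell numbers and the same plate batch, plater settings and incubation time.

Image every day. Expect transconjugants around days 3–4, allowing up to five, and collect them while the matching control shows no growth. Restreak a random sample beside the parent and verify the vector by extraction. PCR from the imaged plate could simply amplify donor DNA.

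Only then rank the ratios by transconjugants per recipient, which equals (colonies × fraction confirmed) / (fraction plated × total viable recipients).

**3. Is there any case for staying with tetracycline?**

There is, provided that the plasmid-free controls remain empty and the selected colonies carry the vector. Gentamicin's advantage is cleaner selection, with no demonstrated gain in transfer, and the evidence covers just one strain and medium. To check tetracycline locally, titrate it against control matings at the actual plating density through the final imaging day. The old plates can also be screened, but zero positives among n random picks only bounds the true fraction below roughly 3/n at 95% confidence.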